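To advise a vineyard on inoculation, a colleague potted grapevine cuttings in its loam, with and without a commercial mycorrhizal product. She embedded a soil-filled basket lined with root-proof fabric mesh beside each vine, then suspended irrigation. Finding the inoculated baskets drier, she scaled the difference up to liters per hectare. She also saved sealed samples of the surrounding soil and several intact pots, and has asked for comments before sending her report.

First measure water movement through this loam with and without mesh, in the absence of fungus. Drying loam can lose contact with fabric and trap water in control baskets. Her apparent gain may be water that vineyard soil would deliver unaided.

1. Pack replicate cores 5 cm tall at the pots' bulk density, giving half a horizontal mesh at mid-height.
2. Saturate them and install tensiometers 1.25 cm above and below that level. Allow evaporation from the top, log potentials and weigh twice daily.
3. Compare cores over the pots' moisture range, flagging anything beyond sensor limits. A wider potential difference with mesh at similar flux signals a barrier, which retention curves alone can miss. Calculate conductivity as K = q/(Δh/Δz − 1). Here q is half the evaporated volume per area and time, Δh is lower minus upper matric head, and Δz is sensor spacing in the same units.
4. Determine moisture outside as well as inside every basket, since inoculated pots may be drier throughout.
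5. Convert outside moisture to potential with the retention curve. Use it as the upper reading, find the lower readings for both core types, and convert those to water contents.
6. Set both treatments against these predictions, allowing for replicate scatter, distance and drying rate.

That last comparison decides the advice. Controls should fit the mesh prediction. Inoculated baskets that fit the no-mesh prediction can be explained by bridging, and only drier ones suggest an added benefit. If mesh makes no difference across her range, no correction is needed. Until she checks, her figure describes only the apparatus.

It is not a strict ceiling either, because mesh can conceal benefits from changed soil structure. She should measure retention and conductivity in intact cores from both treatments with mesh removed, comparing at equal water content and at equal potential. Support for these effects is narrow and the mechanism is inferred, so her own calibration should guide the report.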